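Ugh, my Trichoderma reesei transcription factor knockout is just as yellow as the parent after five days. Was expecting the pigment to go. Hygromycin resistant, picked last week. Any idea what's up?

My first bet is that it isn't a clean knockout yet. Hygromycin resistance only shows that the cassette is present. Ectopic integration is common, especially without a ku70 or mus53 deletion, and a freshly picked transformant can still carry wild-type nuclei.

Run PCRs for both integration junctions and a piece of the deleted coding region, with the parent as a control:

- If you get the coding region but no junctions, it's probably ectopic. Screen another 10 to 20 transformants.
- If you get both, it's probably mixed. Do two rounds of single-spore isolation on hygromycin and retest. About 0.1 percent Triton X-100 keeps colonies compact.
- If both junctions are right and the coding region is gone, the deletion is real, and this factor may not be needed for pigment under your conditions.

In that last case, check which regulator you targeted. The yellow pigments are sorbicillinoids, and deleting ypr1 should essentially abolish them, whereas deleting ypr2 can increase them. For other factors, the effect may depend on carbon source and light. Compare two or three independent deletants with the parent on glucose without hygromycin, checking daily, since endpoint color can hide a delay. Supernatant absorbance at 370 nm, normalized to biomass, beats judging by eye.

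I'd streak for single spores today while the PCR runs.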